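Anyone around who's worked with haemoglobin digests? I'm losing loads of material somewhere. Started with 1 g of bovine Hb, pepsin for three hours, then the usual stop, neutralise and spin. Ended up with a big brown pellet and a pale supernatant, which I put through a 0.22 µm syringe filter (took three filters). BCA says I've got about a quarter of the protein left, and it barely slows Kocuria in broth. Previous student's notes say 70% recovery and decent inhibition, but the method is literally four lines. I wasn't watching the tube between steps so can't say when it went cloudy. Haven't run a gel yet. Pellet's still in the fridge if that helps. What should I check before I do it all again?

Your missing protein is most likely in that pellet, probably with much of the activity, so keep it. I would check these causes in order.

1. Digestion may have been incomplete, leaving globin and large fragments that precipitate near pH 7. Haemoglobin buffers strongly, so adjust to pH 3 after dissolving and recheck during digestion. Try 10 to 20 mg/mL at 37 °C with fresh pepsin at about 1:50 by weight.
2. Digestion may have worked, but hydrophobic peptides came down with the haem on neutralising or heating. Clarify while still acidic, and neutralise only after diluting for the assay. The previous student may have done this, or skipped the spin.
3. The filters may have taken a further share. Spin at 10,000 to 15,000 g for 20 minutes, then use low-binding PES or PVDF.

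The quickest check is a Tricine gel of starting Hb, supernatant and pellet, loaded as equal fractions of the original volume. A strong pellet band near 15 kDa means poor digestion, while mostly small peptides points to precipitation.

Also extract some pellet in 10 mM HCl, checking that it reaches pH 2 to 3, then spin and test the extract against Kocuria beside a matched acid blank. Confirm that the broth pH holds. If activity returns, you may be able to rescue this batch.

Before using another gram, run 50 mg and sample after digestion, stopping, neutralising, spinning and filtering. Note when it clouds, and measure soluble protein multiplied by volume at each stage. Use the whole digest as your 100% reference, since haem and digestion both affect BCA readings, and compare inhibition at equal peptide concentrations.

If your usual stop is heat and inhibition stays weak, stop half a digest by raising it to pH 8 with NaOH instead. Heating can weaken pepsin digests of lactoferrin, though haemoglobin may differ. Re-acidify before clarifying, and compare the halves at matched pH and salt.

If recovery stays poor, remove the haem with cold acidified acetone and digest the globin instead.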